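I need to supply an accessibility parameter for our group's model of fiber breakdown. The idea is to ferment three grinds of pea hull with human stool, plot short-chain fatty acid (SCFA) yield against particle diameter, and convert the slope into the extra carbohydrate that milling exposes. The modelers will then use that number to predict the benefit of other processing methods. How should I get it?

My conversion assumes that every extra millimole comes from newly exposed food. If particles also act physically, I could inflate the parameter and every prediction built on it. Glass beads feed nothing, yet they modestly lift SCFA in human stool cultures given 24 hours in minimal medium with 5% glucose, finer ones more so. Not every lab gets the same result, so I need my own check before fitting.

Using the same donors, I'll set up fine, coarse and no beads, washed, autoclaved and sized to my grinds. Each size goes in at the hull mass and at 500 mg per 2 mL, because smooth, dense glass may be short of surface. All get equal glucose, first 5% in Bacteroides minimal medium, then a level in my medium that roughly reproduces the hull yield. I'll compare 24-hour SCFA and pH within donors.

A rise only at the heavy load leaves things unresolved. If fine beats coarse at equal mass, I can't just subtract the bead slope, since the surfaces and carbon supply differ. In either case, I'll hand over my slope as an overall size effect and withhold the accessibility label.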